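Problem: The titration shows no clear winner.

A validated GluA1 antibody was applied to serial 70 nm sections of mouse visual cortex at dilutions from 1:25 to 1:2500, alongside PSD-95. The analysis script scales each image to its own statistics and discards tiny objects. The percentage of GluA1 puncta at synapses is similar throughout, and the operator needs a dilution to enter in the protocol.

Likely cause: This is expected with such processing. Background need not take over as staining weakens, because synaptic and nonsynaptic detections dwindle together. The most dilute sample may nevertheless reveal only about a half to an eighth as many synapses.

Remedy: Replot the series as detected synapses per µm³. Volume is the aligned area in µm² multiplied by the section count and by 0.07 µm. Use one visually checked probability cutoff for every stack, starting from 0.9, and require signal in two consecutive sections. Enter a dilution at which density is still near its upper level. Sacrifice density only for a large improvement in the synaptic percentage, whose main use is ranking different antibodies against GluA1.

Verify: Values far above 1 excitatory synapse per µm³ point to nonspecific binding. Widely varying punctum volumes suggest clumping.

Caution: The flat response has only modest support and may not extend to poor antibodies, fixed intensity thresholds or weaker stains. Repeat the staining before trusting a small peak.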